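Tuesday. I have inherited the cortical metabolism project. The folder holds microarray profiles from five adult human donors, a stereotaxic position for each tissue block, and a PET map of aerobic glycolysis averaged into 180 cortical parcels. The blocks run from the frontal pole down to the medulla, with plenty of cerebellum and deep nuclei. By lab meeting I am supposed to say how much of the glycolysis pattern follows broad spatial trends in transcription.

My instinct is to filter to cortex, but cortex is fairly uniform, and contrasts with other structures may reveal the axes running through it. So I'll keep every block, correct donors across structures together, and fit partial least squares of centered expression against standardized (|x|, y, z), cross-validating the component count. I'll select cortex only when projecting scores to parcels, then regress glycolysis on those scores jointly. Evidence for the benefit is narrow, so I'll also run a cortex-only fit and bootstrap the R² difference.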